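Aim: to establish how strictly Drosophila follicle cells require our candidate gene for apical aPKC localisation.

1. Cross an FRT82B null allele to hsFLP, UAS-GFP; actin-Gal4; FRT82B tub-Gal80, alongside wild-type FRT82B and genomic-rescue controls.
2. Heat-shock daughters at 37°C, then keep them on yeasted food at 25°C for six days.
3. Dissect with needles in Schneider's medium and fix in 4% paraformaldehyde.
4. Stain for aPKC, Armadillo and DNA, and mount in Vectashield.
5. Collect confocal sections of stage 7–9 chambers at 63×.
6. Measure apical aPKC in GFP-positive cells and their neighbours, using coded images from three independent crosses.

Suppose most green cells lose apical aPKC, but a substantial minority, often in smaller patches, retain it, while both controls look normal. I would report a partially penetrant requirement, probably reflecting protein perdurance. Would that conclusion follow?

Your interpretation requires that the green cells retaining aPKC are truly null, and that they became null recently enough to retain protein.

Needle damage can disrupt apical staining and let GFP leak out, mimicking clones marked by its absence. Your clones are positively marked and both controls look normal, so this is unlikely to explain the phenotype. Those controls also argue against heat shock, fixation or GFP expression causing aPKC loss, while rescue ties the loss to your gene.

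The small patches are harder to interpret. Perdurance predicts weaker defects after fewer divisions, but clones induced by one heat shock share a starting time. On a rough estimate, six days in well-fed females means that most labelled cells at stages 7–9 descend from stem cells or early germarial precursors. They should have divided repeatedly, diluting inherited protein, and a small patch in one section may simply be the edge of a large clone. Later recombination from leaky hsFLP could produce young null clones, but you have not established that.

Moreover, GFP reports insufficient Gal80 rather than the candidate's genotype. Transgene expression can be patchy in follicle cells, so sporadic Gal80 silencing could turn heterozygous cells green. Follicle cells also remain connected by ring canals, which can pass GFP or gene product between related cells. These routes could give small green patches with normal aPKC despite a strict requirement. Neither control would expose this, because correctly and incorrectly labelled cells both have normal aPKC there.

I would report that the gene is required for apical aPKC in most marked cells, and withhold partial penetrance and perdurance pending two checks. Examine siblings without heat shock for background green patches, and test the retaining patches directly for the candidate protein and, where distinguishable, its wild-type nascent transcript. Protein without wild-type transcription would support carryover or sharing. I am fairly confident that the present reading risks understating the requirement, though unsure which mechanism explains the exceptions.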